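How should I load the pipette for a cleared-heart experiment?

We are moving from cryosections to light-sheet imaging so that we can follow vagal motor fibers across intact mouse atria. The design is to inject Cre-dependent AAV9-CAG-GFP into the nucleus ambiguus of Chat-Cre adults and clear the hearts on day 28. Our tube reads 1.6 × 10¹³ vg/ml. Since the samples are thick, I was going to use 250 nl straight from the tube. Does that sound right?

A light-sheet image of these fibers depends on GFP made in the brainstem filling axons all the way to the heart, which takes three to four weeks in a living mouse. AAV in the ventrolateral medulla has reportedly caused abrupt toxicity at two to three weeks, so your 4 × 10⁹ vg could cost you the animals before there is anything to clear. Changing microscopes leaves that risk in place.

Add 2 µl of virus to 18 µl of cold sterile PBS, giving 1.6 × 10¹² vg/ml. On the right side, deliver 50 nl at three rostrocaudal positions about 300 µm apart, waiting five minutes before each withdrawal. That totals 2.4 × 10⁸ vg. No safe threshold is known, so take a pilot group to day 28 with preset humane endpoints and daily checks of weight, breathing and activity.

Evidence for labeling at such doses is limited and comes from immunostained sections. Section and stain some pilot hearts, and clear the others. If only the sections show fibers, work on anti-GFP penetration and clearing before adding virus.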